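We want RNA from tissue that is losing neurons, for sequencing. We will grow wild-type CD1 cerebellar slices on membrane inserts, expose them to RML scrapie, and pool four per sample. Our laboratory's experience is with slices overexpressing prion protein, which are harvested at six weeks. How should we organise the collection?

The only experience available comes from an accelerated system. Schedules inherited from such systems tend to close before slower material responds. A TANGO2-family protein, for instance, can need hours to show heme binding, so a prompt scan suggests that it has none.

Here, harvesting at six or even twelve weeks would yield RNA from infected tissue without measurable neuron loss, and genes associated with that loss could be missed.

Wild-type slices keep approximately the animal's pace. Prions plateau around day 77, whereas neurons and synapses decline detectably from about day 140, although evidence for these dates is thin. Budget for 24 weeks, which healthy cultures can survive. Extract RNA on days 140 and 168, and stain companion slices for Rbfox3 and Syn1 to confirm loss against equally old mocks.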